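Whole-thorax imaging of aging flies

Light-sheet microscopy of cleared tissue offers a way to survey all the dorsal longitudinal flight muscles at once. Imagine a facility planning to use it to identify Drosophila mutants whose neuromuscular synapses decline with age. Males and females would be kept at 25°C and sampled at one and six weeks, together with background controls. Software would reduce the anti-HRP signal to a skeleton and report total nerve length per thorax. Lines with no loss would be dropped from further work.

Every number in this pipeline comes from a membrane stain. Anti-HRP labels boutons, the swellings of nerve terminals, even when they have no detectable synaptic markers. In confocal images of females from several flight-impaired mutants, flight muscle nerve length stays level or rises with age while the marker-positive fraction of boutons falls. If the same occurs under the facility's conditions, it would discard lines that it set out to find. Other lines, such as DGRP 91, do shorten, so each line needs a pilot with both readouts.

1. Collect at least four flies for each genotype, sex and age. Measure flight as well, because marker loss and flight failure need not coincide.
2. Stain with anti-HRP and an antibody to presynaptic Synapsin. For dissected muscle, use 3C11 at 1:25 for 48 hours at 4°C, and take this as the starting point for cleared tissue.
3. Image a matched region at a resolution that separates boutons, holding depth and settings constant.
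4. With sample identities concealed, measure length and detect boutons from anti-HRP only. Detection in the Synapsin channel would omit the very boutons of interest.
5. Compute 100 × positive boutons / all boutons for each fly, initially with a threshold fixed on young controls. Compare each line's change over time with its background's.

Where Synapsin declines beyond background and length does not, adopt markers and add postsynaptic dPak (antibody at 1:2,000). Where both decline beyond background, skeleton length is usable. A change in length alone calls for continued tracing and a dPak check. Matching changes in controls suggest aging, background or staining. Failed flight with neither change calls for dPak, muscle examination and physiology.

A student might ask, "How much can I trust marker counts in a cleared thorax, and what if they don't work?" Their record comes from confocal imaging, so reliability in this preparation has to be checked. See whether young controls give distinct, Synapsin-positive boutons at every depth to be scored. If they do, proceed. If they do not, dissect the muscles and score anterior fiber D by confocal, taking 30 slices 1.0 µm apart from its surface at 63× with 2.5× zoom, before dropping any line.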